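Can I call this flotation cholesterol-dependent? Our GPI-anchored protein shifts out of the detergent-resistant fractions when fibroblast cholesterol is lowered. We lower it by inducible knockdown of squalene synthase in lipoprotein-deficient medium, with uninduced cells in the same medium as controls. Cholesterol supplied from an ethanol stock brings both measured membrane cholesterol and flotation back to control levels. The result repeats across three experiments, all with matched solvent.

Yes. Rescue becomes ambiguous when you deplete with methyl-β-cyclodextrin, which can remove phosphatidylcholine and sphingolipids and displace proteins even while bulk cholesterol looks steady. Added cholesterol may then cover for the missing lipids. That varies among labs, so check several lipid classes if you ever use that reagent.

You reduced synthesis genetically, so nothing was extracting other lipids. Plot buoyant signal divided by total gradient signal beside your cholesterol values, and report that the knockdown and rescue support cholesterol-dependent association with detergent-resistant membranes.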